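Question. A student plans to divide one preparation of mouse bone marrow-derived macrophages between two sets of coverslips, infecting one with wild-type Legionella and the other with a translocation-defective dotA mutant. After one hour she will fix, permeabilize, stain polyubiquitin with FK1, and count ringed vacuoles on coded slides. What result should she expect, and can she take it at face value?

Model answer. Her expectations are unlikely to sway the count, because the slides are coded. Counting rings does depend on contrast, however, and any stain that lights up an object's neighbourhood can make the object disappear. Since FK1 recognizes cytosolic polyubiquitin, a brightly staining cell type could seem to recruit less than a dim one. Labs report mixed results on this in U937 cells.

That error requires bright cytosol. Here both arms use the same bone marrow macrophages, which have little cytosolic staining, so rings have a dark field to stand against.

She should expect roughly 65–80% of wild-type vacuoles to be positive, and few dotA vacuoles. Seeing that separation in her own slides is all the check she needs. She should score the intact cells and report the difference as recruitment.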